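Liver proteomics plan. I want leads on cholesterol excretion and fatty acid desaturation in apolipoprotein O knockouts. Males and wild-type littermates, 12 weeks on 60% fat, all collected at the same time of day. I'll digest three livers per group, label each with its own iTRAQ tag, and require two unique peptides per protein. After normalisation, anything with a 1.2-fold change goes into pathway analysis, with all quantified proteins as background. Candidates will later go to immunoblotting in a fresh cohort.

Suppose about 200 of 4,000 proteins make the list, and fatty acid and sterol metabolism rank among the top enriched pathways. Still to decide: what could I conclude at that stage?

The 1.2-fold cut-off has no variance criterion, and there are only three livers per group. How much of the list could be noise? As a rough illustration, a combined technical and animal variation of 10% gives a standard error of about 8% on the ratio, letting 2 to 3% of unchanged proteins through, or around 100. At 12%, chance could supply about 200. The length of the list therefore says little, and some individual entries will be false.

Whether that matters depends on the use. Measurement noise would have to favour lipid enzymes to produce this enrichment, and there is little reason for it to do so. Using quantified proteins as background accounts for the liver being rich in them, and requiring two peptides limits one-off errors. iTRAQ also tends to compress ratios, so a modest threshold is sensible for finding leads. One unusual mouse could move a whole co-regulated pathway, but littermates and matched collection times reduce that risk, and separate tags will show whether one animal is responsible. A false lead ultimately costs a blot in the fresh cohort. The design can stay as it is.

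At that stage I could conclude that fatty acid and sterol metabolism are over-represented among the apparently altered proteins, assuming the enrichment survives multiple-testing correction. That makes them reasonable leads for what apolipoprotein O loss does in male liver on this diet. Individual proteins remain candidates, and abundance alone gives no rate of excretion or desaturation.

Next, I'll rank the pathway members by effect size, peptide support and agreement across the three knockouts, and note the direction of each change. SCD1, FADS1 and FADS2 are the ones to look for on desaturation, and ABCG5, ABCG8, CYP7A1 and ABCB11 on excretion. The largest consistent changes go to immunoblotting first, since blots resolve a 20% difference poorly.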